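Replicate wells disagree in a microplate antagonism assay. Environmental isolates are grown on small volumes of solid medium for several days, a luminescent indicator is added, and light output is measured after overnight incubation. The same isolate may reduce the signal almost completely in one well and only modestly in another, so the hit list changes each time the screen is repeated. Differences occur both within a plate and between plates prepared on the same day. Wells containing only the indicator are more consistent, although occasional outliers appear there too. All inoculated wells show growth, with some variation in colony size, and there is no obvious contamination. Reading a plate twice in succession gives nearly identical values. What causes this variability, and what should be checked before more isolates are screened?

The likeliest cause is uneven agar or indicator geometry in such small wells. Differences in volume, drying, bubbles or indicator left on the walls alter antibiotic exposure, and a small surviving patch gives plenty of light. Outliers in indicator-only wells support this, while matching rereads exclude reader noise. Variable isolate growth is the next suspect.

Run two plates containing many replicates of a known producer, a nonproducer, two erratic isolates and indicator alone. Photograph them and image their luminescence before reading, then compare:

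- If bright replicates have bubbles, shrunken agar or uneven coverage, fix dispensing. Reverse pipette with warm tips on a level surface, keep the indicator mixed, and hold any soft agar near 42 to 45°C only briefly.
- If an agar overlay leaves glowing rims, add the indicator in broth instead. Poorly diffusing antibiotics can miss cells embedded near the wall.
- If inhibition follows colony size or placement, inoculate 2 to 5 µL of standardised suspension across the whole surface.
- If it follows plate edges or stack position, humidify, use breathable seals and fill the outer wells with sterile medium.
- If it follows dispensing order, prepare fresh indicator mixture for each plate.

Include sterile wells beside bright ones to check light leakage. Competition alone can dim the indicator unpredictably, so read at 24 to 48 hours and require hits to reach background. Resume when the controls give a Z′ above about 0.5 and calls agree across days, then screen in duplicate on separate plates. If variation persists, test agar plugs on indicator lawns.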